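A protein designer would naturally assume that a well-folded, heat-stable molecule is ready to bind its target. It may bind poorly nonetheless, possibly because its helices hold the binding site askew. A distant crosslink can greatly improve matters, but only a binding measurement reveals that.

An algal ecologist might similarly trust a normal fluorescence ratio in cells stored in darkness. The ratio describes the potential of the remaining light-harvesting machinery, and can persist when sustained photosynthetic electron flow is undetectable. Each reading is accurate about something less demanding than the property of interest.

**Exercise**

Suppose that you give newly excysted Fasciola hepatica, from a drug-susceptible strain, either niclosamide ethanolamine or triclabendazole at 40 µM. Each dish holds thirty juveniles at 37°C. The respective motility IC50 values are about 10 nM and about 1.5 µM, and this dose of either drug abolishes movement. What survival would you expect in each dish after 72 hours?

**Solution**

The question offers evidence of one effect and asks about a further one. Since the first can occur without the second, equating them gives too favourable an answer. Loss of movement matches the stable fold or normal ratio, while killing matches binding or electron flow. Answering "none in either dish" risks counting living flukes as dead.

The analogies cannot say which drug falls short, and that has to be learned by experiment. On limited evidence, expect most juveniles to survive niclosamide ethanolamine, despite receiving around four thousand times its IC50, and few or none to survive triclabendazole. Equal stillness does not mean equal killing, and greater potency does not mean more.

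To obtain your own figures, wash three times in warm phosphate-buffered saline. Add 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark. Report the percentage that are green without red as viability, separately from motility.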